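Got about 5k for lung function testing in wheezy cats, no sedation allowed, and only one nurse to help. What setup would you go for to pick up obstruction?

I'd go for barometric whole-body plethysmography. The cat sits unrestrained in a clear box, so one nurse can run it. A new commercial system will probably exceed 5k, so look for a used one or have a workshop build the chamber.

You need a rigid acrylic box of about 30 to 40 litres with a screen pneumotach in the wall, a sensitive differential transducer of around ±2 cmH2O, an amplifier and acquisition software. Add a steady bias flow of about 6 to 10 L/min to clear carbon dioxide and heat. Spend most on the transducer and acquisition, and keep some money for a webcam and a CO2 check of the occupied box.

Calibrate daily with a 20 to 50 mL syringe and sample at 200 Hz. Allow ten minutes for settling, then record for five to ten minutes, away from dogs and slamming doors. Use the video to discard movement, sniffing and purring, which is easily mistaken for disease. A bit of bedding from home helps. Any cat breathing with its mouth open needs oxygen and treatment first.

For obstruction, look at peak expiratory flow relative to flow at mid and late expiration, along with Te/Ti and the loop shape. These are indirect signals, so treat volumes as estimates and don't read Penh as airway resistance. Record 10 to 15 healthy cats, some twice, to establish your own range and repeatability.

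Asthmatic cats can look normal between episodes, so make each cat its own control. Repeat the recording 15 minutes after 100 to 200 micrograms of inhaled salbutamol by spacer, once heart disease has been excluded, and again after a few weeks of treatment. Improvement beyond your normal variation supports reversible obstruction.

If you can't get a chamber built, a small mask and pneumotach is cheaper and measures true flow, but it takes two people and a tolerant cat. Either way, ask owners for videos of episodes and sleeping respiratory rates, which cost nothing and catch what clinic visits miss.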